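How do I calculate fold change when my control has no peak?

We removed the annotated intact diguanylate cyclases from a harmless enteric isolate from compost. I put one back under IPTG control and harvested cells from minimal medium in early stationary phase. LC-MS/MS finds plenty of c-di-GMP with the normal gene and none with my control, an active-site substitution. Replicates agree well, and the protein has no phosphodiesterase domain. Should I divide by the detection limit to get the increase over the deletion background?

Best answer: That would give a lower bound on the ratio between your two constructs, but you haven't measured the background. It could be close to wild type, with the dead enzyme driving it out of sight. For now, you can say that your enzyme makes c-di-GMP and that the baseline is unknown.

Good replicates and a missing phosphodiesterase domain don't help here. The mechanism is unsettled, but inactive protein could disrupt other cyclases or encourage breakdown by other enzymes.

First, and most importantly, repeat the experiment with two extra strains: the deletion strain and wild type, each carrying empty vector. Give all four the same IPTG and antibiotic, and harvest at the same phase.

Second, use the empty-vector deletion strain as the baseline. Subtract it from the active reading for the net effect, or divide by it for fold change. Subtract it from the mutant reading for the dead protein's effect. Active minus mutant addresses dependence on catalysis. Carry all these controls into phenotype assays, where inactive protein can sometimes mimic active protein.

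Third, handle absent peaks as upper bounds. If only the mutant is undetectable, its fold reduction is at least baseline divided by detection limit. If empty vector is blank too, state the limit and report no detectable accumulation in those conditions.

Fourth, if there is a residual pool, examine your cyclase pseudogenes. Look past each premature stop or frameshift for an intact catalytic domain and nearby alternative starts, since restart or readthrough could yield enzyme.

Fifth, express candidates as far as the intact ortholog's stop codon, with tags at both ends to catch fragments. Measure them against empty vector and a construct without the catalytic domain.

Sixth, knock the positives out of your deletion strain and compare each with its immediate parent, because activity when overexpressed doesn't prove a native contribution.

Finally, cross-check with a riboswitch reporter in other media and at other times. The evidence here is slim and labs disagree, so test both possibilities in your isolate.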